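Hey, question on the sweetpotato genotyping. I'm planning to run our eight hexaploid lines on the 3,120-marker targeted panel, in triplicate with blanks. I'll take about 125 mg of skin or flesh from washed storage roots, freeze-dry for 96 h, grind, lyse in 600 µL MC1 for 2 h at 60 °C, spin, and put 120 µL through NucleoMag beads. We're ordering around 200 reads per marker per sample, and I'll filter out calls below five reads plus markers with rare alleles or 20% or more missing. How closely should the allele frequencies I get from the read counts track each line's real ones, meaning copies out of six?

Let's imagine the frequencies came out wrong despite clean blanks and agreeing triplicates. We'd need a bias that repeats every time, such as a primer-site variant that amplifies some copies poorly, or a paralogue contributing reads. A twofold bias would turn three copies out of six into an apparent two or four. That will happen at some markers, but on a panel designed for sweetpotato it should affect a minority.

Could the extraction do it? Starch and phenolics can reduce yield, but they don't select between alleles, and even 10 ng holds roughly 3,000 nuclei's worth of DNA.

That leaves read sampling. At 200 reads, our standard deviation is about 0.035 for three copies and 0.026 for one, against dosage steps of 0.167. Pooling triplicates brings the worst case to about 0.02. At five reads it exceeds 0.2, so that filter alone doesn't guarantee dosage.

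We should therefore see close tracking at most markers, typically within roughly 0.03 to 0.05 of the real frequency, clustering near multiples of one sixth. For exact copy calls, we'd want about 100 reads or more after pooling, and we'd flag markers that consistently fall between the expected clusters.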